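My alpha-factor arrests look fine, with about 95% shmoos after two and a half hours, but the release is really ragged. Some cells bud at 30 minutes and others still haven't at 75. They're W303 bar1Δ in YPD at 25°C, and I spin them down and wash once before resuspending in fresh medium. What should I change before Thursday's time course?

Leftover alpha-factor is the likeliest cause. Without Bar1, cells respond to tiny amounts, and one spin leaves enough to delay Start unevenly. Wash three times with at least a culture volume of 25°C YPD, or collect on a filter and rinse with five to ten volumes. Release into a clean flask of YPD containing 50 to 100 µg/ml freshly dissolved Pronase to destroy what remains.

Check your dose too. Around 50 ng/ml is usually plenty for bar1Δ, whereas the 5 to 10 µg/ml used for BAR1 strains is very hard to wash out. Long arrests can also slow recovery, so release as soon as about 95% are unbudded, even if the shmoos are small. Start at an OD600 of about 0.2, from a culture kept in log phase for several generations.

Before Thursday, split one arrest between your usual wash and thorough washing plus Pronase, and count buds every ten minutes. Sonicate samples briefly so that stuck cells aren't scored as buds. Most should bud within a window of about 20 minutes, typically starting 30 to 45 minutes after release. If both halves are ragged, try 15, 30 and 50 ng/ml on a culture from a fresh colony, and use the lowest dose that holds.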